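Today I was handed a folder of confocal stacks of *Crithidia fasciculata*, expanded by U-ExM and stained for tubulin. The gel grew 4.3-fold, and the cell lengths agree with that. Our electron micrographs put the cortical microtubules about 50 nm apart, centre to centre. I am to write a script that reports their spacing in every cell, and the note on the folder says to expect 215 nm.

What does 215 nm rest on? It assumes that the array swells as the gel does. Yet *Trypanosoma brucei* corset microtubules end up about 300 nm apart, an apparent sixfold expansion, while gel, cell length and round axonemes all suggest about 4.7. So my cell lengths cannot vouch for this array. I can't borrow six either, since this is another species.

I need to find the period before I code a window. I'll take about ten flat patches near the coverslip and average only the planes holding the array. In each two-dimensional Fourier transform, I'll search perpendicular to the microtubules over 0.8–2 times the prediction, roughly 170–430 nm, and note the dominant band's limits as period = 1/frequency.

How will I know it is the right band? Inverse-transforming it alone should give me the stripes, and inverse-transforming the remainder should largely lose them.

Only then will I centre the script's window on the measured mean, wide enough for all the patches. I'll report that mean divided by 50 nm beside the gel's 4.3.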